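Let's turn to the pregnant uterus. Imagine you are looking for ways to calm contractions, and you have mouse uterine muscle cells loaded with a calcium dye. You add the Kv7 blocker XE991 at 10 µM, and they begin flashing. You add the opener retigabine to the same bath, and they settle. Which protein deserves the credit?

It could still be Kv7, however tempting another target looks. That dose spares roughly half the current in Kv7.5-containing channels. Double the half and you're back at baseline, and retigabine can go further. Kv7.4, being mostly blocked, hardly recovers. So identify your subunits by qPCR, measure the surviving fraction by voltage clamp, and multiply by the opener's fold enhancement. Near one or higher, expect rescue. Labs report mixed results, so check your own cells, and look elsewhere if the calming survives a block you have shown to be nearly complete.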